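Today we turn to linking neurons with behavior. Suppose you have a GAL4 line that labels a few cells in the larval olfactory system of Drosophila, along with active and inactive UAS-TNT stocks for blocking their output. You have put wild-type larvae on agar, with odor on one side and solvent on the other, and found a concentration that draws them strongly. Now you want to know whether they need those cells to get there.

Above all, choose a dose at which larvae carrying active TNT with no driver behave normally. That strain can be poorly attracted on its own, even where your wild-type curve has reached its plateau. If you simply compare active and inactive TNT under the driver, you will blame the neurons for that deficit.

Why might it happen? Perhaps expression leaks, or perhaps the insertion matters. Neither is proven. But an inactive protein cannot imitate an active leak, backcrossing carries the insertion along, and a larva that crawls well may still sense odors badly. The evidence is limited to one odorant and assay, so you must measure the effect yourself.

Make four genotypes, namely each TNT line crossed to the driver and each crossed to the background strain. Set the silenced group aside and take the three controls through a dilution series. Commit to the lowest concentration at which all three are robustly and similarly attracted. If your original dose passes, you may keep it.

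Now run all four together, about twenty plates each, fifty larvae to a plate. Count O in the odor zone and S in the solvent zone, and give each plate the index (O − S)/(O + S).

Fit a two-way ANOVA on driver presence and TNT form. Your silenced larvae must pass two post-hoc comparisons, one against the driver with inactive TNT and one against active TNT alone. For the effect size, take active minus inactive with the driver, subtract active minus inactive without it, and attach a confidence interval. If the drop is just as large without the driver, you have shown no role for the cells.

Finally, check that an unrelated driver with active TNT leaves attraction intact, and seek confirmation without TNT, perhaps with a receptor mutant. Claim only the concentration you tested, because equally attractive doses can use different pathways.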